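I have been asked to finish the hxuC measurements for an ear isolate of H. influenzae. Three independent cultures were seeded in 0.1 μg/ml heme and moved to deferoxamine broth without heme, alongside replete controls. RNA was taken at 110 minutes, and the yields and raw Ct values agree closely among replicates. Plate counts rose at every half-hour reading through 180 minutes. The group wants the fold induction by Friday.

Does that lean seed need changing? It would if the isolate were running out of heme, since even a small later drop in counts can mean that RNA was already erratic at the peak. I would then reseed at about 2 μg/ml. But these cultures were still multiplying 70 minutes after harvest, and their transcripts reproduce, so this isolate tolerates the conditions. I will use the samples as they are. I subtract gyrA Ct from hxuC Ct, take depleted minus replete to get ΔΔCt, and report 2^(−ΔΔCt).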